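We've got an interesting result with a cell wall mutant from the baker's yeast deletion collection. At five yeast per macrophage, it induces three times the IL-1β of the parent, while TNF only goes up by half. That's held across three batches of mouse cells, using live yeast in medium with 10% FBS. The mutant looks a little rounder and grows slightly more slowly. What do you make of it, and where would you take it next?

My best bet is that the mutant exposes more β-glucan, increasing Dectin-1 signaling and NLRP3 activation. A rounder, slower cell fits a remodeled wall. The larger effect on IL-1β than TNF suggests extra inflammasome activation, although pro-IL-1β induction can also rise disproportionately. With three consistent batches, I'd pursue it in this order.

1. Check the effective dose. Larger or clumpier cells deliver more wall per count, so compare size, viability and uptake, then run 1, 2.5, 5 and 10 yeast per macrophage from cultures at the same growth phase. An altered wall can change both ingestion and coating by serum, so measure uptake and IL-1β with and without serum opsonization. Stain in different colors before and after permeabilizing the macrophages to identify internal yeast. Extra uptake may or may not explain the extra IL-1β, so if you find it, check whether the gap persists at doses giving matched intracellular loads.

2. Confirm the gene. Collection strains often carry secondary mutations or aneuploidy, so verify the deletion by PCR and complement it from a centromeric plasmid, with empty vector controls grown in the same medium. If rescue fails, remake the deletion.

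3. Stain the surface. Use Fc-Dectin-1 or an anti-β-1,3-glucan antibody on unfixed cells, with heat-killed parent as the positive control. Wheat germ agglutinin and concanavalin A cover exposed chitin and mannan.

4. Separate priming from processing. Measure pro-IL-1β at three to four hours, then blot supernatants for mature IL-1β and measure LDH at your usual endpoint. Also compare strains after three hours of priming with 100 ng/ml LPS. A gap that persists with equal pro-IL-1β points to processing or release.

5. Test the pathway. Try 1 µM MCC950 for NLRP3, with nigericin as its control, and Dectin-1 blockade or knockout cells. If Dectin-1 is dispensable, look at TLR2, Dectin-2 and CR3.

6. Compare live, UV-killed and heat-killed yeast. A difference that survives UV but vanishes with heat supports unmasking, because heating exposes glucan in both strains. One that needs live yeast suggests remodeling or leakage inside the phagosome.

Start the complementation now and do the staining and priming experiment while you wait. Adding two or three other deletions from the same pathway is a cheap way to learn whether the effect is general.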